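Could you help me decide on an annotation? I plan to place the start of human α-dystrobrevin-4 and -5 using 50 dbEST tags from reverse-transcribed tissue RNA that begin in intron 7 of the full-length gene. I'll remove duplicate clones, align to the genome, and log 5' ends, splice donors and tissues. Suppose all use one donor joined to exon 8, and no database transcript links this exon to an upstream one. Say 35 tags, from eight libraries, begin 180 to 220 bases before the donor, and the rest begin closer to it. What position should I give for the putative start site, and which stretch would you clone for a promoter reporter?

Let's draw the donor and count backwards. We have 35 ends within a 40-base window and 15 trailing towards the donor. Reverse transcription and RNA breakage shorten cDNAs, so this is what we would expect from a start region plus some incomplete copies. Splicing to exon 8 excludes genomic DNA as the source.

Could the preparation have made the cluster? Reverse transcriptase can stall at structured RNA, and a cloning enzyme can cut an internal site, in either case across several libraries. A restriction site would give nearly identical ends, however, rather than a 40-base spread. A stall would have to stop essentially every copy in eight libraries, since none extends further. We can inspect the sequence for a very GC-rich hairpin, but such a complete barrier is less likely than a real end. The same absence of longer tags argues against a hidden upstream exon.

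Next we consider second-strand synthesis, end polishing and read trimming, which can each remove terminal bases. That probably happens here, but costs roughly tens of bases. It makes us favour the upstream edge of the cluster and hardly affects a reporter design.

We would therefore annotate the putative start about 220 bases upstream of the donor, at the most 5' tag, in an alternative first exon within intron 7. We would note the cluster at 180 to 220 and that initiation may lie slightly further upstream. Calling that position +1, we would clone roughly −1,500 to +150, or about 1,720 to 70 bases before the donor. This covers the proximal promoter and the whole cluster while omitting the splice donor. We should shorten the downstream end if necessary to exclude a native ATG, and test it in cells that express these isoforms.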